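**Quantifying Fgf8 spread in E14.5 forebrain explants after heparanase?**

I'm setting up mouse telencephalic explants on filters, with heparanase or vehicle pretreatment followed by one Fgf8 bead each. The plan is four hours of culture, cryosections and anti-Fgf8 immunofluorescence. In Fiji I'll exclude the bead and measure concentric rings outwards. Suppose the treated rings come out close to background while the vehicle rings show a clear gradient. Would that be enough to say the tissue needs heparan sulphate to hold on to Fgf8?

**Best answer**

No, because by four hours your groups will differ in their Fgf8 source too. In heparanase-pretreated embryonic mouse forebrain, expect the bead's own signal to be down by about half at that point, whereas beads in untreated tissue keep theirs. Excluding the bead throws away the pixels that would tell you so.

You would also miss most of the story. The treated gradient is higher than control at one hour, lower at two and barely visible at four.

The biggest improvement is to add earlier fixations. Set up separate explants for one, two and four hours, running vehicle and heparanase side by side for each. Keep both early times, since either alone would give you only one side of that reversal.

Then stain the sections in one batch and choose one exposure at which even the brightest bead isn't saturated. In Fiji, draw a narrow ring on the outer edge of the bead itself, take its intensity and subtract background. Compare treated and vehicle values time by time. If they are further apart than the explant-to-explant scatter, treat the sources as unequal. Only after that should you exclude the bead and run your tissue rings.

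Expect the beads to agree at one and two hours. Where they do, differences in the profiles belong to the tissue. Plot the whole curve against distance, since that is where the early differences show. Total Fgf8 in the gradient separates clearly only at four hours.

Your retention idea may be right. The profile drops below control before any depletion is detectable, so the bead is unlikely to account for the entire loss. That still doesn't let you apportion the four-hour result.

Show that last time with its bead measurements, say that source and tissue contributions can't be disentangled there, and make your argument from the one- and two-hour curves.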